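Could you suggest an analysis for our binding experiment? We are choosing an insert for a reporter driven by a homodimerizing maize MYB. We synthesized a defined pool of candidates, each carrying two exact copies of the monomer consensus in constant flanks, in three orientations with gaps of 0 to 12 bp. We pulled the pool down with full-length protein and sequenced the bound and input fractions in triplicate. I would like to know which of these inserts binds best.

Go ahead and count reads by consensus pair. In genomic or random DNA, that can miss tight dimer sites whose second half no longer resembles the monomer motif. Every candidate in your pool was made with two exact copies, however, so none can escape the search.

For each orientation and gap, divide its fraction of bound reads by its fraction of input reads. Rank the inserts by that ratio, check agreement among replicates, and confirm the leaders by gel shift. That ranking identifies the best binder among your candidates.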